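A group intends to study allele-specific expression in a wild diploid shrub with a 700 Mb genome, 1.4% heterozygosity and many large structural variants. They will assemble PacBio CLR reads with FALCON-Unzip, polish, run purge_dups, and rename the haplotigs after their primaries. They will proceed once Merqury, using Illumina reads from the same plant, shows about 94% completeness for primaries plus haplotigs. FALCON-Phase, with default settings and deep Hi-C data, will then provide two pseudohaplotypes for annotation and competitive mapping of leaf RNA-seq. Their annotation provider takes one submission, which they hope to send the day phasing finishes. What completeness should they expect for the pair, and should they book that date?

The 94% figure will describe everything in the primary and haplotig files. It carries over to the pseudohaplotypes only if phasing retains that sequence, so what does each step do to it?

Polishing improves k-mer recovery, but it precedes the measurement. Purging moves duplicated sequence out of the primaries and into the alternate set, where Merqury still counts it. Renaming makes those pieces acceptable as input, but does not ensure that each aligns cleanly to its assigned primary.

FALCON-Phase does more than assign phase. It first places haplotigs on primaries by alignment, filtering out ambiguous placements and those nested within others, then cuts the primaries into blocks. Wherever no haplotig is retained, the primary sequence goes into both outputs. Large structural variants make placement harder, and pieces added by purge_dups may overlap existing Unzip haplotigs. Real alternate alleles can thus disappear while both outputs still look full length. Deep Hi-C cannot rescue them, because it only phases the blocks that survive.

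How much could be lost? At 1.4% heterozygosity, roughly a quarter of 21-mers span a variant, so one perfect haplotype holds only about 80% of the distinct diploid k-mers. The pair should fall somewhere between the primaries' own score, probably in the upper seventies, and about 94%. A substantial drop is plausible, although these facts cannot fix its size.

Would that hurt the expression analysis? Where both references carry the same allele, reads cannot be assigned competitively, and those from the missing allele may map poorly. The losses would tend to affect the most divergent regions, and a single annotation submission would lock them in.

They should not book the day phasing finishes. They should first rerun Merqury on the final pair using the existing Illumina database. If completeness stays near 94%, they can submit. If it falls materially, they should recover the omitted haplotigs that carry the missing k-mers and include them as alternate contigs in both the annotation submission and the mapping reference.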